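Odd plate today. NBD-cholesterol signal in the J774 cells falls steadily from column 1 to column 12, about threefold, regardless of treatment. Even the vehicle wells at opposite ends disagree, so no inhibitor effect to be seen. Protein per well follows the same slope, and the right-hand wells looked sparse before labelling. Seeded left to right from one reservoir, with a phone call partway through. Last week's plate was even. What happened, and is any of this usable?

This is almost certainly a seeding gradient. The cells probably settled or stuck in the reservoir, helped by the phone call, so later columns got fewer. Sparse wells before labelling and the matching protein slope put the problem ahead of the assay.

To see what's usable, subtract blanks, divide fluorescence by protein, and plot the vehicle wells by column. If they now agree and protein is within the standard curve, treat the normalised results as preliminary. If they don't, compare treatments only with vehicle in the same or adjacent columns. If doses ran left to right, dose and density are confounded. I'd repeat it either way, because density itself can alter uptake.

For the repeat:

1. Make a clump-free suspension at last week's density, with about 20% spare, and add it to the reservoir just before seeding.
2. Remix every column or two, and thoroughly after any interruption.
3. Leave the plate level at room temperature for 15 to 20 minutes so the cells settle evenly.
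4. Spread vehicle and each treatment across the plate, or run doses down the rows.
5. Check columns 1, 6 and 12 under the microscope before labelling, and reseed if they clearly differ.

If the slope returns despite mixing, seed one plate right to left. A reversed gradient confirms dispensing as the cause.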